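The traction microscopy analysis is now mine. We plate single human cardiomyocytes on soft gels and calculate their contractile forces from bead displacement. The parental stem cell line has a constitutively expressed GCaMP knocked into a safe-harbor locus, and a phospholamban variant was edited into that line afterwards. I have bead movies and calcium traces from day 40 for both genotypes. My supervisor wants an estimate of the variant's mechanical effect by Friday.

At first the shared knock-in looks like a perfect control. But both lines have lived with an extra calcium buffer since before they began beating, and they need not respond alike. Mutant cells could be spared some calcium-driven damage while healthy cells just lose a little force. Measuring beads on a gel does nothing to remove that possibility.

On Friday I can give the deficit in GCaMP-expressing cells, stating that it may be a substantial underestimate. I won't scale it up, since the evidence for masking is narrow and our cells might show none.

For the real answer I need the variant and its control without the knock-in. I'll differentiate all four lines side by side several times, keeping gel stiffness, age, pacing and bath calcium the same. One minus the mutant-to-control force ratio in the sensor-free pair will be the variant's cost.

Then I'll fit log force with genotype, sensor, their interaction and batch. The interaction tests whether the knock-in changes the deficit, and absolute forces will separate mutant improvement from control decline. If it does, an empty cassette at that locus will help distinguish GCaMP from the insertion itself.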